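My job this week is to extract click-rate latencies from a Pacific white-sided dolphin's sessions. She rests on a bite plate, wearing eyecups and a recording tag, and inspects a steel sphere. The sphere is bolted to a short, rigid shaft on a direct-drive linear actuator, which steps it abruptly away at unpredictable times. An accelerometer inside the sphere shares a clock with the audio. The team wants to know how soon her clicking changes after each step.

Knocking 100 ms off these latencies as a routine rig correction would make her look much too quick. A lead of that size arises when a slack line tightens and rotates a sphere before moving it. The sensor then fires while the echo stays almost the same, and time zero belongs at the range reversal on the animal's echogram.

This sphere is bolted to a rigid shaft. It has no slack to lose and cannot swivel, so its first acceleration is the start of its retreat, and echo range changes along with it. Accelerometer onset is the right time zero.

I'll mark where each acceleration trace first leaves baseline noise, align the click times there, and calculate the inter-click intervals. Latency will be the time until those intervals change by more than they do in comparable stretches without a step. I'll report it with its uncertainty and with the size and acceleration of the steps, so that the team knows what kind of movement it describes.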